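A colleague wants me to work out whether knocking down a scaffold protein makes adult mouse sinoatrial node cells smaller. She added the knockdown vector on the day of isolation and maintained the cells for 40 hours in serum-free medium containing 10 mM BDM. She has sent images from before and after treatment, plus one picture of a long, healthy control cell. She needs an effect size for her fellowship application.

The knockdown interval is also 40 hours of culture in BDM. That alone allows shortening and rounding comparable to having no uncoupler, so a before-and-after subtraction could blame the knockdown for ordinary deterioration. One beautiful control cell settles nothing, since a few usually persist.

I will propose splitting each new isolation between control and knockdown vectors in 20 µM (S)-nitro-blebbistatin. This should keep baseline length and spindle fraction steady, whereas standard blebbistatin at about 6.5 µM protects length with some spindle loss. We will plate on laminin with the drug and 10% serum, then change after four hours at 37°C to serum-free medium with drug and vector.

At 0 and 40 hours, I will score random wide fields for midline length, cell density and percentage elongated, including rounded cells throughout. For each isolation, the effect is the change under knockdown minus the change under control vector.

Not every lab sees the same protection, so I will verify that our controls hold their shape before giving her a number.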